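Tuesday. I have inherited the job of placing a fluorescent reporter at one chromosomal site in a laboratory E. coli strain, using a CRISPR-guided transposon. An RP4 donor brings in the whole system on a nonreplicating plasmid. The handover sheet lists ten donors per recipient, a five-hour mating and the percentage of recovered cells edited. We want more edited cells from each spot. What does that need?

Those percentages come from cells that outlasted the mating, so they tell me nothing about deaths. Guided or random, my transposon arrives through RP4, and its plasmid has no entry exclusion. Extra donors could keep mating with the same recipients and kill them. I will put trbK in the cargo, with expression signals the recipient recognises, so that receiving it limits further rounds. Then I will compare old and new plasmids at 1:1 and 10:1, with equal recipient input and time, checking survival against a donor-free spot. Absolute edited counts will decide.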